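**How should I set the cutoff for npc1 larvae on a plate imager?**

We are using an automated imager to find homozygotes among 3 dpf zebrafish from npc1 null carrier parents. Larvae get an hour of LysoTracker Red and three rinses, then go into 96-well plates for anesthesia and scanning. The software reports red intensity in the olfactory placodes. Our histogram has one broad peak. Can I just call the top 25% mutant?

The usual approach is to scan promptly and take the top quarter, but that mostly ranks dye uptake, which differs little between genotypes. A better camera cannot remove the overlap, and a percentile cutoff returns the expected fraction even when the fish are wrong.

Measure retention instead. After the rinses, hold the larvae in dye-free egg water for about two hours at 28.5°C in darkness, and only then anesthetize and scan them. Sibling placodes fade during this interval, whereas mutant placodes stay bright for several hours. Extra quick rinses will not substitute for the wait. Stagger staining so that every plate reaches the camera after the same delay.

Put identically treated wild types on each plate and keep the exposure fixed. If they have not faded, give the larvae fresh water and more time. Then select wells with placodes clearly brighter than those controls. Roughly a quarter should qualify without your forcing it.

The timing rests on limited evidence, so genotype larvae on both sides of your cutoff before trusting the automated calls.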